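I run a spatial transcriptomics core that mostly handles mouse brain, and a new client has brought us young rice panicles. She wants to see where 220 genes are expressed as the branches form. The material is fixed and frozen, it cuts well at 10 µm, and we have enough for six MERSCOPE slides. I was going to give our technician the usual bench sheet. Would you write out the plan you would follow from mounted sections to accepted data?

Change one line on that sheet above all: remove the instruction to clear until transparent. Protease and detergent are not expected to dissolve cell walls, so a plant section can stay visible and still decode well. Your technician could end up rejecting all six slides. Background fluorescence is what competes with the transcript spots, so have her follow that.

1. Mount spare sections, since adhesion, RNA quality and capture differ even among replicates.
2. Before adding probes, photograph the unstained tissue at 10× in the DAPI channel and write down the illumination settings.
3. Photobleach in 70% ethanol for 3–8 hours. Repeat the photograph with those settings, and go toward the longer end if the tissue still glows.
4. Hybridize, embed in gel, and give one day at 47 °C in clearing buffer with proteinase K.
5. Change to enzyme-free clearing buffer at 37 °C for one to four days, to suit your queue. Visible panicles are no reason for a second digestion.
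6. On the day of imaging, look at autofluorescence before staining. If it is still strong, add 3 hours of bleaching.
7. Apply DAPI and PolyT, and verify the staining under the microscope.
8. Load the digested slide if background has dropped and nuclei stand out, however cloudy it looks.

Accept the data after examining transcripts per cell, the share of blank barcodes, agreement with bulk RNA-seq from matching tissue, and the positions of markers your client already knows.

This schedule rests on limited experience with young wheat inflorescences. The times have not been optimized, and there is no established numerical limit for background. Run one rice slide first, save its inspection images, and use its decoding quality to begin calibrating what you will accept. If she later brings lignified stems, pigmented hulls or thicker sections, pilot those separately.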